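When purified HtpA (SO0126), a TANGO2-family protein from the bacterium Shewanella oneidensis, is mixed with hemin (oxidized heme) without reductant, its heme-binding signal takes more than four hours to appear. That signal, the Soret absorbance peak near 412 nm, comes sooner and grows larger with 5 mM dithiothreitol (DTT). A quick scan in plain buffer would therefore wrongly suggest no binding.

One possible explanation is that DTT reduces hemin's ferric iron to a ferrous form that HtpA prefers. DTT could instead act on the protein, for example by breaking disulfide bonds. Either way, test with and without DTT, and keep scanning, because DTT isn't known to remove the delay entirely.

1. Prepare 10 µM protein in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. Strep-tagged protein works.
2. Add 10 µM hemin, freshly dissolved in DMSO, to matched reactions with and without 5 mM fresh DTT.
3. Prepare hemin-only and protein-only controls for both conditions, and age them alongside the samples.
4. Incubate at 20 °C in the dark. Scan from 300 to 600 nm immediately, at 30 minutes, and hourly for six hours, which is a workable window rather than a proven cutoff.
5. Correct every spectrum for buffer, then subtract both controls from each mixture. A peak that hemin alone reproduces does not count as binding.

If the peak is prompt and stable in both conditions, use a quick assay for that protein.

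If it is late or needs DTT, use the condition with the clearer signal, wait until it levels off, and confirm that an identically treated nonbinding protein gives no peak. To estimate the binding ratio, a workable recipe is to titrate 0–30 µM hemin against 10 µM protein with 5 mM DTT. Subtract a hemin-only control at each concentration. Saturation near 10 µM suggests 1:1 binding, but weak binding can require more hemin.

If no peak appears, check that the protein is folded, then try another reductant with matched controls, starting with sodium dithionite without oxygen. If that also fails, report that no binding was detected under those conditions.

Fly and human TANGO2 also bind heme in this assay, but whether they share the delay or the DTT effect isn't established. Run the check on them, on other family members, on binding-site mutants that seem not to bind, and on other suspected weak heme carriers.

A quick assay is enough when a protein gives a clear, stable peak within minutes against proper controls and you only need to know whether it binds. But when a quick hemin-binding scan is negative, run the paired six-hour reactions before reporting no binding.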